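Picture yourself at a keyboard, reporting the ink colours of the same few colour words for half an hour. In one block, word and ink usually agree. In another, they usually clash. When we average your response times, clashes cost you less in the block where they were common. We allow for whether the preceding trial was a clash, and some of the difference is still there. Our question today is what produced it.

You may want to say that you learned to concentrate. But think about the last time you saw the current word, perhaps five trials ago. The word brings back the key you pressed then, and if you need that key again, you are quicker. In a mostly congruent block, congruent trials usually get this help and incongruent trials seldom do. That stretches the congruency effect, and looking back one trial misses much of it.

So, before deleting anything, trace each word to its latest appearance in that person's block. Score +0.5 if the old response is the one now required, and −0.5 if it isn't. Remove first appearances, and trials with an error now, just before or at that earlier appearance. Fit a multilevel congruency-by-block model, add your score, and watch the interaction and its confidence interval.

It can disappear entirely, in which case one remembered episode is explanation enough. If some survives, this design cannot tell control from learned word-response contingencies. Different labs get different answers, so try both models on your own data.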